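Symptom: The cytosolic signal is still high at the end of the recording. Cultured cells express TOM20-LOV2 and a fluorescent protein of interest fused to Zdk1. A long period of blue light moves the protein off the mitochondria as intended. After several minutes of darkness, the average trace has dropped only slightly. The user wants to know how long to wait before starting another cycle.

Such traces can arise when LOV2 reverts normally, within tens of seconds, but aggregated anchors cannot rebind cargo efficiently. Plain TOM20-LOV2 tends to aggregate, so waiting may never restore baseline. Look for clumps, and insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even then, expect only about half the cells to recover from long illumination. Record at least double the number needed, and cycle only cells whose cargo visibly returns to mitochondria, reporting the exclusions. Evidence is limited to one cargo and cell line, so pilot your own exposure.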